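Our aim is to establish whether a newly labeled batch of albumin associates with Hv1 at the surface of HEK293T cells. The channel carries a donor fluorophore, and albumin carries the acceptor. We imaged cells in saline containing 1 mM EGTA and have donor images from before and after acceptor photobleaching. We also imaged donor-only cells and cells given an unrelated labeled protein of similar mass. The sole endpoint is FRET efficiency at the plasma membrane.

We will analyze the existing images in the standard way. External chelator causes trouble when the endpoint is Hv1 activation in these cells, since it shifts gating so far that albumin adds nothing. Our endpoint is association, which needs no further gating shift, and albumin still associates with Hv1 in EGTA. The imaging solution is therefore suitable.

We will align each image pair, subtract background and draw a membrane region within the bleached area. Efficiency will be calculated as E = 1 − Dpre/Dpost, where Dpre and Dpost are donor intensities before and after bleaching. Donor-only cells will supply the correction for donor loss, and cells with incomplete acceptor bleaching will be excluded.

Each cell will contribute one value. We will compare albumin with the unrelated protein at similar channel expression and acceptor concentration, and report the difference with a 95% confidence interval. Efficiency clearly above that control will be taken as evidence that this batch associates with Hv1 under our imaging conditions.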